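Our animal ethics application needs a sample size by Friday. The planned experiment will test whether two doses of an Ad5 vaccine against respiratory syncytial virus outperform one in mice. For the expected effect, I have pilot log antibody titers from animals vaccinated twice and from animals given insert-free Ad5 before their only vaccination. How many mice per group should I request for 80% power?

At 80% power and two-sided 5% significance, each group needs roughly n = 16σ²/δ² mice, where σ is the standard deviation of log titers and δ is the expected difference. Because δ is squared, doubling it by mistake leaves you a quarter of the animals required.

Now expand what your pilot measured:

Pilot gap = (two doses − one dose) − (vector-first − one dose).

Only the first bracket is δ. The second is usually below zero, since an earlier encounter with Ad5 tends to weaken or erase antibody and CD8 responses to the encoded antigen. Subtracting it inflates the gap, leaving your study underpowered.

Set δ to the smallest worthwhile gain, or pilot a buffer-then-vaccine group. Take σ from titers above the detection limit. With illustrative values of σ = 0.4 and δ = 0.5, request about twelve per group.

Make buffer-then-vaccine the main study's primary comparator. Keep a vector-first arm and compare the two separately for antibodies, T cells and protection, because published findings conflict and antibodies sometimes increase.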